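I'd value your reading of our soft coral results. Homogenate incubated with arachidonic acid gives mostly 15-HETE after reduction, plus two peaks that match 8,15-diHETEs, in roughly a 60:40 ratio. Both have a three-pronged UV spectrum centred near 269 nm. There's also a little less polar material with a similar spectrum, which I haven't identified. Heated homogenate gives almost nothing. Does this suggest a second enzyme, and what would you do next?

Not necessarily, because one 15-lipoxygenase could explain all of it. It can convert 15-HPETE to 14,15-leukotriene A4, which hydrolyses spontaneously to two 8,15-diHETE epimers with that triene spectrum and roughly that ratio. The heated control supports enzyme involvement but can't tell you how many.

The main alternative is a second oxygenation at carbon 8, by the same enzyme or an 8R-lipoxygenase, which is well known in soft corals. That usually gives one dominant isomer. Your less polar material could be methanol adducts of the epoxide, if you quenched with methanol, or 14,15-diHETE. Storage in methanol could also give adducts, since some epoxides of this type appear to survive extraction. Yours may not, so if you store extracts that way, compare with an aliquot kept in dry acetonitrile.

I'd first incubate homogenate separately with about 25 µM 15S-HPETE and 15S-HETE, including heated controls because haem can also decompose hydroperoxides. Only the hydroperoxide can form the epoxide, whereas either can be oxygenated again. Co-inject the reduced products with standards, since hydrolysis gives all-trans trienes and double oxygenation leaves a central cis bond.

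Then quench a 30-second incubation into excess cold, acidified methanol. More of the less polar material, at m/z 349 against 335 for the diols in negative mode, would support the epoxide. If results remain ambiguous, use oxygen-18 water, which labels the 8-hydroxyl only through hydrolysis.

I'd pursue a second enzyme if you find 8R-HETE, or if fractionation separates the diol-forming activity from the 15-lipoxygenase.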